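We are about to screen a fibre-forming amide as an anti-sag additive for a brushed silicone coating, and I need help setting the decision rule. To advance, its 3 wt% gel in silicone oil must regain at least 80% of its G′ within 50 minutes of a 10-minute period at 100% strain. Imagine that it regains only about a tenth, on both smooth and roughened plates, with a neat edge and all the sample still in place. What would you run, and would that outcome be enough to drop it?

Yes, that outcome would be enough.

A single breaking strain causes trouble when it gives a flattering answer. A fibrillar gel can mend almost completely after 100% strain and still recover very little after prolonged shear at 700%, so a candidate that passes at 100% needs a harsher test before anyone trusts it on a brush. In the case you imagine, the gel fails at the gentler level. There is no good result for a severe run to overturn. The agreement between plate surfaces, with the edge whole and nothing expelled, also lets you assign the loss to the material.

The ordinary procedure will serve:

1. Prepare the gel with a fixed cooling routine and write that routine down.

2. On a spare portion, sweep the strain from 0.01% to 1000% at 1 Hz. Choose a measuring strain where G′ is still flat, commonly 0.01–0.1%.

3. Load a fresh portion, let the reading settle and note the starting G′.

4. Apply 100% for 10 minutes and the measuring strain for 50 minutes, both at 1 Hz, keeping the edge in view.

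5. Work out 100 × final G′ / starting G′ and compare it with your 80% requirement.

6. Run a fresh duplicate, and record which plates you used for each loading.

Do not let a high crossover strain in the sweep talk you into a reprieve. A gel can hold out to a large strain before it flows and still heal poorly afterwards. Limit the verdict to the concentration, oil and cooling routine that you used.

If recovery comes out near a tenth as you describe, record the formulation as healing poorly after 10 minutes at 100% strain and 50 minutes of rest. Drop it without a severe run and move to the next candidate.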